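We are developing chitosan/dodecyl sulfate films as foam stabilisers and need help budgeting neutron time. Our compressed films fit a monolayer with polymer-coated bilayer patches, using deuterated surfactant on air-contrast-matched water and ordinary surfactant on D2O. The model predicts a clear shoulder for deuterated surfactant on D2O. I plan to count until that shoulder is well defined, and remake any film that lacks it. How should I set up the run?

Budget for a curve with no shoulder, and keep the data if you get one. Patch coverage can depend on isotopic composition, falling from tens of percent to undetectable in this contrast even though the other two agree. Whether chitosan behaves this way is not established, but discarding films would hide the answer.

Simulate the monolayer with its bound chitosan first. Leave out the bilayer and the chitosan under it, because that polymer produces most of the patch signal when the surfactant nearly matches the water. Add both back in steps to beyond your current coverage, do likewise for the other contrasts, and count long enough to distinguish the cases.

Afterwards, link the monolayer parameters and the patch thicknesses across contrasts. Give each contrast its own bilayer and underlying chitosan fractions, with zero permitted, and return to linked values unless the fit clearly improves. A zero means that no extended structures were resolved. Use repeat films and ellipsometry on all three compositions to see whether the difference is reproducible.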